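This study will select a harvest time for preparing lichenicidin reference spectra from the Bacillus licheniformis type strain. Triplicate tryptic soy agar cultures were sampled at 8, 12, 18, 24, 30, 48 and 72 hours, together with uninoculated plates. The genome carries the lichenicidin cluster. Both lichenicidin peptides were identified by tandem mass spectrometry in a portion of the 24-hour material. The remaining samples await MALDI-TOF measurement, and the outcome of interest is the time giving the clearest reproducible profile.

The analysis will use routine targeted peak matching. Expected products can be misleading when they are inferred from taxonomy or gene content, because a reference strain may carry a cluster without detectable output. Lichenysin in this type strain is an example, and a search for it would require a separate, proven producer. Our target is lichenicidin, which has been chemically identified in these cultures. No additional strains or media are needed to establish that it is made.

1. Equal amounts of cell material will be extracted with a fixed volume of 50% acetonitrile containing 0.1% trifluoroacetic acid, since lichenicidins are recovered from the cell surface. Uninoculated plates will provide blanks.

2. Extracts will be spotted with cyano-hydroxycinnamic acid and measured at constant settings in positive reflector mode across m/z 800–3500. The verified 24-hour material will be included on every calibrated target plate.

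3. Signals near 3021 and 3250 will be assigned when they agree with the verified material and are absent from blanks. Companions 22 and 38 Da higher will be grouped as sodium and potassium adducts. Ambiguous signals will be fragmented, and unrelated peaks will remain unassigned.

4. Each peptide's signal-to-noise ratio will be tabulated by culture and time. If the verified material fails to give its peaks, the preparation and run will be repeated. Missing peaks in an otherwise valid run will be recorded as not detected at that time.

5. Times at which all three cultures show both peptides will be ranked by the median signal-to-noise ratio of the weaker peptide. The highest will be selected, with ties going to the earlier harvest. Useful signals are anticipated at roughly 12–30 hours.

The chosen spectra will be deposited with their strain, medium, culture age and extraction conditions. They will describe this strain, and peak intensities will not be reported as concentrations.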